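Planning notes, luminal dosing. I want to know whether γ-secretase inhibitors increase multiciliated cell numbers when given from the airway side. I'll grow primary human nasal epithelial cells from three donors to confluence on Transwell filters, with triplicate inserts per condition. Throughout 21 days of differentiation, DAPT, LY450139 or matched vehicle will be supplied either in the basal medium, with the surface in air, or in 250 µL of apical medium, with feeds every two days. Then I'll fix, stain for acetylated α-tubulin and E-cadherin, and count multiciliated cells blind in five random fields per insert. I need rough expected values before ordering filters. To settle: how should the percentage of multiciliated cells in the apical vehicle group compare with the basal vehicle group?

Keeping 250 µL on the apical surface for 21 days makes that arm a submerged culture. The liquid will be about 2 mm deep on a 12 mm insert, or 7 to 8 mm on a 6.5 mm insert. Submersion reduces oxygen delivery and favours Notch activity, which suppresses the multiciliated fate. A brief exposure would matter little, but this covers the whole of differentiation, and only one arm experiences it.

The apical vehicle group should therefore have far fewer multiciliated cells than the basal vehicle group. As rough planning figures, I expect 20 to 50% with the surface in air and a few percent or less when submerged, with considerable variation by donor and medium.

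This also changes what the drug comparison means. DAPT and LY450139 block Notch activation, so they may restore ciliation under liquid. A large fold increase over apical vehicle could then reflect rescue from submersion, without showing that luminal delivery works better. Differences between the two arms cannot be assigned to route.

Before ordering, I'll change the apical treatment to a few microlitres per insert, or a short exposure followed by aspiration, and give every group the same apical handling. If I retain continuous apical dosing, I'll add submerged inserts with basal drug, bearing in mind that these compounds can cross between compartments. Six conditions in triplicate from three donors need 54 filters, and those two extra drug groups would bring the order to 72.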